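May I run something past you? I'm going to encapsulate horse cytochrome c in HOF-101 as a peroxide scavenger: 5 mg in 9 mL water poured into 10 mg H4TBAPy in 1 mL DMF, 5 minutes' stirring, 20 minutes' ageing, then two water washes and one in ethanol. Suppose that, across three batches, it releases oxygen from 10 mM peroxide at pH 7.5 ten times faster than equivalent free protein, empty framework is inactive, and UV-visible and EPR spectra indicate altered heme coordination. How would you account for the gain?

The empty framework is inactive, so the heme is doing the work. Could the DMF have altered it? The protein sees about 10% for 25 minutes, and cytochrome c, with its covalently attached heme, generally needs much more to unfold. Any mild loosening should reverse as the washes remove the solvent, so that is an unlikely source of a lasting tenfold gain.

Native cytochrome c handles peroxide poorly because His18 and Met80 occupy both axial iron sites. Your spectra suggest that arrangement has changed. Most likely, confinement and contact between the framework's carboxyl groups and the protein's lysines loosen or displace Met80, opening the iron to peroxide and giving catalase-like turnover.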